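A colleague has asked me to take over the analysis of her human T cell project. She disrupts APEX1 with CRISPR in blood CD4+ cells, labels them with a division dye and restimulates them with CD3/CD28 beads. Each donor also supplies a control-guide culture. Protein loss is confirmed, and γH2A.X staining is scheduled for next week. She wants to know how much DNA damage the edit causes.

I first need to ask what this enzyme does to the backbone. APEX1 cuts at abasic sites, so removing it could leave more lesions but fewer breaks to signal. The controls should already be bright, simply because they are proliferating. In mouse CD4+ cells, the expectation is wild-type above knockout for γH2A.X, although the knockout has more lesions and apoptosis. Scoring damage by brightness could therefore make her sickest cultures look protected.

The mouse evidence is slim, other labs get mixed results, and human cultures may behave differently. I'll treat a drop as a hypothesis to test.

My priority is a separate lesion measurement. I'll sort both cultures by division number around day four or five and quantify abasic sites with an aldehyde-reactive probe, staining parallel samples for annexin V and cleaved caspase-3.

For γH2A.X, I'll include resting cells and calculate edited over control intensity per donor, then match division and DNA content. A gap that closes points to reduced cycling. Dim cells with abundant lesions and increased death would mean repair has failed.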